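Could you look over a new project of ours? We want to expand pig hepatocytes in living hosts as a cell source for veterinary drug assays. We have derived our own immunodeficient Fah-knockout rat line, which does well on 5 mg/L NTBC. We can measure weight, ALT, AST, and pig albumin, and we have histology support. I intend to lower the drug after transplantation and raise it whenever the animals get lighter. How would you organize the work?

Establish a fixed NTBC timetable in untransplanted rats, then use those dates for your recipients. Weight is an unreliable guide to liver injury in Fah-deficient rats, whichever cells you put in. Full withdrawal kills in roughly ten days, and even a reduced dose can kill within weeks, so the injury needs a preset end.

1. Find the concentration in small groups. You want substantial enzyme elevation with longer survival than withdrawal allows. Begin around 0.2 mg/L, expecting little protection at 0.05 mg/L and only mild injury at 0.5 mg/L.
2. Find the longest phase tolerated repeatedly. Try five and seven days, each followed by four days at 5 mg/L, for about two months. Judge by survival, ALT, AST, and fibrosis. The likely choice is **seven days low and four days high**. Take most care here, because going to nine days can cost half the animals.
3. Stain for Ki67. Cycling should put a few percent of host hepatocytes into proliferation, and retrorsine should suppress that response.
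4. Give recipients retrorsine at 30 mg/kg intraperitoneally two weeks ahead of surgery, while they remain on maintenance water.
5. Begin your calibrated cycle one week ahead of surgery.
6. Infuse the cells through the portal vein. The dose for human hepatocytes, 2.5 million, is a starting point.
7. Issue dated water changes through to harvest. Staff should intervene early for weight loss or illness and observe humane endpoints, but must never leave a healthy-looking rat on the low dose longer.
8. Follow pig albumin with a species-specific assay, then measure the donor-positive fraction in whole sections from three lobes.

The starting values come from limited experience with human grafts, and the benefit of timing has not been separated from those of dose and retrorsine. Pig cells may expand at a different rate, so measure yield in a small first cohort before promising a supply.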